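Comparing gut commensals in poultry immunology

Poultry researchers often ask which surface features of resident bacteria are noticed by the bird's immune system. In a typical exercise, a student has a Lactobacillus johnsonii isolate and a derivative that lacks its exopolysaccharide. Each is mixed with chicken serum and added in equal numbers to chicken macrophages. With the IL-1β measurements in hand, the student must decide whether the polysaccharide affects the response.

Such readings arise from a chain of events in which bacteria touch the macrophage, some are engulfed, and sensors at either location respond. Removing a surface polymer can alter both the number engulfed and the potency of each bacterium. Where secretion scales with internal load, tripled engulfment would cancel a fall to one third of the potency. Serum opsonization can widen differences in engulfment, but it can also restrain IL-1β through altered signaling.

To separate these effects, offer a range of doses of each strain, both opsonized and untreated. After about 30 minutes, eliminate external bacteria with an hour of an antibiotic effective against both. Wash and lyse one set of wells for colony counts, confirming internalization by differential staining. Retain another set in antibiotic for later cytokine and survival measurements.

The decisive step is to plot IL-1β against intracellular count within each serum treatment and compare strains where their loads overlap. A deficit that emerges there suggests that extra engulfment concealed the polymer's contribution. Dividing cytokine by colony count is no substitute, because it presumes proportionality. Dependence on uptake varies among systems and must be tested in the one at hand.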